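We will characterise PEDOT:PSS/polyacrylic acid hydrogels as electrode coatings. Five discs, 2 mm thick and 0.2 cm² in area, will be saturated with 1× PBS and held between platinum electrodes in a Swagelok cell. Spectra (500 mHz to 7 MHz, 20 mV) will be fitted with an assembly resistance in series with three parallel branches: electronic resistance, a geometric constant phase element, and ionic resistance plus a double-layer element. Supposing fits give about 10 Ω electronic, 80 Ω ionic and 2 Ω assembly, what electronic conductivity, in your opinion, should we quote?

Your electronic branch gives a conductivity of 0.2 cm divided by (10 Ω × 0.2 cm²), or 0.1 S/cm, provided that the resistance belongs to the bulk gel.

The main way it might not is a poor contact between PEDOT and platinum, which the fit could absorb into that branch. If contact dominated, though, the interfacial capacitance should bypass it at high frequency, producing a large drop in impedance and a small apparent ionic resistance. Your values imply a drop only from 12 Ω to about 11 Ω. The 80 Ω also corresponds to 12.5 mS/cm, slightly below free PBS, as expected for a water-rich gel. Both points support your assignment of the branches.

The other concern is separating assembly from electronic resistance, since the geometric arc may lie largely beyond 7 MHz. However, even assigning all 12 Ω to the gel would only lower the result to 0.083 S/cm. That affects the precision you can claim but leaves the magnitude intact.

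I would quote about 0.1 S/cm (10 S/m), described as the through-thickness electronic conductivity of the PBS-saturated gel, using the disc thickness as clamped in the cell.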